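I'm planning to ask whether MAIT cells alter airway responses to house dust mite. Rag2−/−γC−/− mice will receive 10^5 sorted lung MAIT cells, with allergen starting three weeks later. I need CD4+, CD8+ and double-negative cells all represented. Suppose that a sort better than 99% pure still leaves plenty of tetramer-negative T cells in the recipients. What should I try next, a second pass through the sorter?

A second pass acts before the population expands, whereas your problem develops during expansion. Growth can magnify whatever a purification misses. It also means that you can't judge a treatment's lasting cost just by listing the cells that bear its target.

Re-sorting would cost you scarce MAIT cells and could still leave conventional T cells to multiply and respond to allergen. Meanwhile, protecting your subsets by avoiding CD4 and CD8 antibodies would deny you a cleanup that works.

For reasons still unknown, brief early treatment with both makes conventional T cells undetectable, yet lung MAIT cells settle at nearly their usual frequency, with all three subsets in roughly normal proportions. Inject 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on days 2 and 5, and give no more. Before starting allergen, compare MAIT counts and subsets in a few treated and untreated recipients.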